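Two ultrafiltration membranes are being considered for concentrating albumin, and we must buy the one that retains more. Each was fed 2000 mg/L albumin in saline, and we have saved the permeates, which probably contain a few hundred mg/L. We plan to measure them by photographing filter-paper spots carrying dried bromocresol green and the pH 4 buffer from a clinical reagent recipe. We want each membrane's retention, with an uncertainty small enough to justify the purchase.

Retention is T = 1 − c/F, with permeate concentration c and feed concentration F. Protein turns the dye blue, lowering the red reading according to R = a − bc. Hence T = 1 − (a − R)/(bF). Reading noise s contributes an uncertainty of s/(bF) to each retention, and about 1.4 times that to their difference, before calibration error is added.

The decision thus rests on the slope magnitude b. The clinical pH suits solution, but on paper it can leave b two to three times smaller. At equal noise, compensating would take four to nine times as many spots.

Prepare the paper with 2.5 mM dye in 10 mM citrate at pH 5 instead. This guidance rests on limited evidence, so run triplicate standards at pH 4, 5 and 6 together, reading after 15 minutes. Choose the steepest line that stays straight across your permeate concentrations, without rejecting a greener blank. Test buffer strength next, remembering that around 100 mM can bend the response and invalidate the equation. Check recovery in spiked permeate, then calculate T.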